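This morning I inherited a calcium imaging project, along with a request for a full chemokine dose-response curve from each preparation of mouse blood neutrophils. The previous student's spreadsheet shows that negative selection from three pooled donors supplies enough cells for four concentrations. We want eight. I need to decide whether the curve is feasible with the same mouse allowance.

Neutrophils in mouse blood often travel with platelets attached, which makes negative selection recover fewer of them. Extra washes would only clear the loose ones, so I should act before the bleed. After getting approval, I will give donors about 2 µg/g of intravenous anti-GPIbα several hours ahead and make sure that over 90% of platelets disappear. That could provide the doubling I need, though little evidence backs the figure. Before committing to eight concentrations, I will check purified-to-starting cell ratios, activation and calcium responses against mice given an isotype antibody.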